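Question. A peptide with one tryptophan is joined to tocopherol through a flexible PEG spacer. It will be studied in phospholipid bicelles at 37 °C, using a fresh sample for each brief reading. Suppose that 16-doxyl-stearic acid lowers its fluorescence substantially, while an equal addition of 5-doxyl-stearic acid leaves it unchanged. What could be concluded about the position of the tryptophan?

Model answer. Cumulative photobleaching can be dismissed, because every reading uses a fresh sample.

The inference depends on a marker staying where its chemical name puts it, although it is carried on a pliable chain. Such a marker samples many positions, and anything it touches on its travels gets credited to the nominal one.

Here, any encounter with 16-doxyl would be scored as occurring in the core. Yet in POPC vesicles, the water-exposed tryptophan of a PEG-linked, lipid-anchored peptide can give exactly this pattern, probably because the doxyl group rises to the interface. The residue is then drawn 1–2 nm too deep. The evidence is narrow, so in bicelles this is a suspicion to test, strengthened by the fact that buried residues usually respond to both probes.

No depth can therefore be calculated, and the tryptophan may well be on the surface. To settle its location, verify that both probes incorporate, then titrate acrylamide with and without bicelles, exciting at 290 nm. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial should reduce Ksv sharply, well beyond any drop in an untagged control, and should usually give brighter, blue-shifted emission. Confirm binding separately, for example by checking with diffusion NMR that the peptide travels with the bicelles, since unbound material also appears exposed. A bound peptide whose tryptophan remains accessible and emits near 350 nm should be drawn with its anchor inside and that residue at or just above the headgroups.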